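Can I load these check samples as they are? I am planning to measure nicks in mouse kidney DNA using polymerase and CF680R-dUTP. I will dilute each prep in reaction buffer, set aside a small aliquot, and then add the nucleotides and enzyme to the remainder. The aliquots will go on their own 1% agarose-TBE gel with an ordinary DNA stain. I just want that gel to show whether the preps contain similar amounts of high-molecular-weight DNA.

Fluorescent dUTP stocks can bring along impurities that travel at or near genomic DNA on agarose, so what matters is whether a sample has met the dye stock. Yours won't have, since you take the aliquots before adding nucleotides. Nothing from that stock can contribute to their bands.

The concern applies when you read a finished labeling reaction at 700 nm and treat the band as evidence of incorporation. Experience is limited, but CF680R-dUTP has consistently carried such material. For that later gel, check the batch with an unpurified reaction lacking polymerase, and use P30 spin columns on the samples and on a second polymerase-free control.

For the gel you are asking about, a column would only introduce losses that could distort your comparison of amounts. Add loading buffer and load equal volumes of the aliquots directly, next to a size ladder. Stain as usual, compare the intensities of the high-molecular-weight bands, and look for smearing below them as a sign of degradation.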